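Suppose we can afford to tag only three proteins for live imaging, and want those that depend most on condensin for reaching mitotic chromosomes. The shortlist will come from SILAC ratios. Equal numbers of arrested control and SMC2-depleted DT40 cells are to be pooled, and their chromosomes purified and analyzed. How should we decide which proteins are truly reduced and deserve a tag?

A protein's signal reflects how much chromosomal DNA is recovered and how much of that protein accompanies each unit of DNA. Taking every ratio as depleted/control gives:

Observed ratio = DNA ratio × protein-per-DNA ratio.

Our shortlist needs the last term, but counting cells does not fix the DNA ratio at one. Indeed, pooling these cells makes core histones appear almost halved, although their amount per DNA holds steady. Unaffected proteins could therefore look worth tagging.

The equation suggests that dividing by H4 would suffice. In practice, that alone gives uninterpretable results, for unknown reasons. The evidence is limited, so inspect your own histone ratios before scaling.

If they drop together, set the DNA ratio to one at the bench. Isolate chromosomes separately and identically from cultures that are at least 80% mitotic, measure DNA with PicoGreen, and combine equal amounts. Confirm histone balance, rechecking the assay and considering a real change if it is missing. Once they balance, calculate:

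Corrected ratio = protein ratio / H4 ratio.

Tag the three proteins with the strongest corrected losses that recur in independent preparations.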